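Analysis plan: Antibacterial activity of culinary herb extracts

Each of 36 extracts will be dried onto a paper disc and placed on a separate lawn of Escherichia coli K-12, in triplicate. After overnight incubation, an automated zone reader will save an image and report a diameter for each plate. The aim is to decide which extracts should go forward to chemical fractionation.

The usual first step would be to reject extracts for which the reader finds no zone. However, bacteria can grow beside a source and be inhibited farther out, which software that stops at the first growth will miss. We will therefore swab lawns evenly and compare each image, from disc to rim, with replicate solvent-only controls. The widths of clear and thinned bands will be totaled separately, wherever they occur. Extracts giving detached rings will be retained and retested on fresh lawns. A negative call will require control-like growth at every distance.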